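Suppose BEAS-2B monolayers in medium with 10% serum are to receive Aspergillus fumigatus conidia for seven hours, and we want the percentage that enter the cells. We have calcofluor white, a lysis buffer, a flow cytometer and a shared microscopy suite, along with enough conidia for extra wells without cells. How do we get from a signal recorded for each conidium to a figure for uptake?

Most people would add calcofluor at seven hours, lyse the cells, and call a conidium internal if it falls below a gate set on cell-free conidia. Consider what goes into that count:

Dye-negative conidia = dim internal conidia + dim external conidia.

The count measures uptake only if the last term is negligible. For A. fumigatus on BEAS-2B cells in serum, that term dominates. Most conidia are already negative at three hours, when imaging shows none inside, and most remain negative at six to nine hours, when only a small minority of cell-associated conidia have entered.

The control cannot reveal this term. Even with identical medium and timing, it describes staining in the absence of host cells. The cells might arrest germination and so leave less wall to stain, or adhesion might shield conidia from the dye. We can avoid relying on either idea by measuring location directly, and each step follows from that choice.

1. Every conidium must be visible wherever it ends up, so label them all with calcofluor before adding them. Whether this labeling alters uptake isn't established.
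2. Location needs a boundary, so fix the coculture at seven hours and stain the host membranes with fluorescent wheat germ agglutinin, 5 µg/mL for 30 minutes.
3. A surface conidium can appear enclosed in one plane, so acquire confocal z-stacks spanning the entire cell volume.
4. Being inside is a three-dimensional property, so accept only conidia that lie within the boundary in all three dimensions.
5. Washing carries off many conidia, so divide by those still associated with cells instead of by the number added.

This gives:

Uptake (%) = 100 × internal conidia ÷ (internal conidia + surface-bound conidia).

Dimness no longer decides which term a conidium belongs to. Report this quantity for the seven-hour cultures.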